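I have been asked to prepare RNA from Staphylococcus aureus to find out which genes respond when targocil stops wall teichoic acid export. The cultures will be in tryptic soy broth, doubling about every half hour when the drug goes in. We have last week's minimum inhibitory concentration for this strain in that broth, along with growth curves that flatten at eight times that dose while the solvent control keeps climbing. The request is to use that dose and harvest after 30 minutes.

Can I take this dose on trust? I would not if the cells were sitting in serum without dividing. Under those conditions, teichoic acid can keep accumulating despite a very large dose of targocil, and steady counts cannot reveal the failure. I would then have to compare it with the TarO inhibitors tarocin A1 and tunicamycin and measure the polymer before believing any phenotype.

My cells, however, are multiplying in the very medium in which potency was measured, and the strain is the same. I am not carrying a dose over into different conditions. Growth can report drug activity here, and the flattened curves show that the drug acts. Its shortcomings in serum give me no reason to doubt it in growing broth cultures, so extra inhibitors and polymer gels are unnecessary for this job.

I will split each of three independent exponential cultures, add targocil at the requested dose to one half and matching solvent to the other, and stabilize the RNA at 30 minutes. Then I will compare expression as usual.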